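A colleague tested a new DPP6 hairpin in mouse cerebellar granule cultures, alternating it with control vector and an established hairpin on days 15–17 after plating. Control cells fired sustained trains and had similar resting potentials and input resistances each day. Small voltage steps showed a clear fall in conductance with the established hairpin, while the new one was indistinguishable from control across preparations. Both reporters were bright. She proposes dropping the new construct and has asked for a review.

Her reading is sound. A working hairpin can look inactive when granule neurons are patched at around days 8–10, while their electrical properties are still changing and the effect of DPP6 loss is small. In that case, even controls from the same day cannot recover the missing difference. These recordings were made on days 15–17, however, and the controls show the repetitive firing and steady resting properties expected of mature cells. The established hairpin also confirms that an effect was there to be detected. There is no reason to grow older cultures or add a time course.

She should finish the analysis as usual. That means calculating G = ΔI/ΔV for each cell, summarising by preparation and reporting each hairpin's difference from control with a confidence interval. Capacitance, resting potential and threshold current belong alongside those values. She can record that the new construct produced no detectable change in resting conductance under these conditions, set it aside and continue her experiments with the established hairpin.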